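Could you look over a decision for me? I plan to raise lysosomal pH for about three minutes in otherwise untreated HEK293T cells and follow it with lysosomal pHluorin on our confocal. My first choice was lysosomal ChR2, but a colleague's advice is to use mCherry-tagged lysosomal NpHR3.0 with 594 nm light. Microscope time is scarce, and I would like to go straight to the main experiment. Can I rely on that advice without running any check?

You can rely on the choice of opsin, but keep one short control. In HEK293T cells, NpHR3.0 raises lysosomal pH over one to three minutes of 594 nm light with no inhibitor present. Its mechanism is unresolved, which does not affect your decision. ChR2 would have driven pH down, even though protons pass through it. That fall needs a functioning V-ATPase and disappears after bafilomycin A1 pretreatment, so there is no need to spend a session comparing the two opsins.

What the advice cannot tell you is whether your own expression levels, light delivery and imaging give a real signal. Prepare a dish expressing pHluorin and the lysosomal tag without the pump. Take a baseline from this dish and an NpHR3.0 dish, then give each the same three minutes of 594 nm stimulation while imaging at 488 nm. Divide each trace by its baseline. The pump-expressing cells should brighten steadily relative to the controls.

Use NpHR3.0, put this comparison at the start of your first booking, and proceed once the traces separate.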